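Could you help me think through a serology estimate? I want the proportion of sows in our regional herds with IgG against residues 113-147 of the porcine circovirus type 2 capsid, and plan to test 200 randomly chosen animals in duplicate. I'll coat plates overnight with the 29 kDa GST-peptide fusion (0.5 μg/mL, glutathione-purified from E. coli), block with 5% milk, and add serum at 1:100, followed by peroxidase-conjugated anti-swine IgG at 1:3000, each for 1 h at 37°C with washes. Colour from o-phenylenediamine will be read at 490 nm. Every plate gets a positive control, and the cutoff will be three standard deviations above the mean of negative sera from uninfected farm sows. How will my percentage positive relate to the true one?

My first thought is that most of this antigen is GST, probably with traces of E. coli protein, and sows have a lifetime of exposure to E. coli. Some IgG will therefore bind regardless of the peptide. To inflate the percentage much, though, that binding would have to be stronger in the survey animals than in the negatives. Your negatives are also farm sows, so their background is already built into the cutoff. I would expect only a few false positives from its skewed upper tail.

I also wonder about the opposite error. Variable background raises a three-SD cutoff and hides weak responders, as would any vaccinated or previously exposed sows among the negatives. That matters if many samples cluster near the threshold, but clear responses should survive at 1:100.

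So I expect your percentage to be a reasonable estimate of the true one, probably somewhat low because weak positives are missed. Sampling 200 animals adds roughly seven percentage points either way at 95% confidence if prevalence is near half, and more with herd clustering. I would run it as planned, using GST-only wells to resolve borderline sera, and report it as prevalence of IgG to this peptide, whether induced by infection or vaccination.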